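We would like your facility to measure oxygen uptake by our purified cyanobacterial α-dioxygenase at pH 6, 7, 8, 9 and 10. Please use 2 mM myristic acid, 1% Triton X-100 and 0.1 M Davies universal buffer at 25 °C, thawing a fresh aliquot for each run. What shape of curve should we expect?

Most people would worry about the enzyme fading over the session, but your fresh aliquots take care of that.

I am more interested in the concentrated background shared by all five conditions. When a component greatly outnumbers the reactants, otherwise trivial effects can govern the reading. In neurons deprived of chloride, ordinary amounts of HEPES can leave recycled vesicles only partly acidified, probably by absorbing the limited protons pumped in, and the shortfall looks like a strict need for chloride.

In your assay, inhibition by the buffer could similarly look like a strict need for one pH. From what is known of related enzymes, I would expect a low, narrow peak near pH 7, perhaps a tenth of the rate in Tris, even if yours can really work well from pH 6 to 9. Few homologues have been examined, so this needs checking.

α-Dioxygenases can lose much of their activity in phosphate and in some sulfonate buffers, and a universal mixture brings any inhibitory component to every point on the curve. We suggest 0.1 M acetate at pH 6, Tris–HCl at 7–9 and glycine–NaOH at 9–10, titrated at 25 °C. We would verify pH before and after each run, since the two lowest points are weakly buffered, and compare Tris directly with glycine at pH 9 and with your mixture at pH 7.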